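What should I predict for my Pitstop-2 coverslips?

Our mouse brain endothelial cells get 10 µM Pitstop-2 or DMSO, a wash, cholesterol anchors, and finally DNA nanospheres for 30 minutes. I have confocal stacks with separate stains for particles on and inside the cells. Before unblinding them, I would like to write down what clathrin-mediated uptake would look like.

Best answer: Predict that both stains will be dimmer than with DMSO, and leave the size of the surface drop open. Inhibitor pretreatment can reduce binding even with cholesterol anchors, so a dim interior alone can exaggerate the block.

Subtract background, then divide each stain's per-cell signal by its DMSO value. Entry is probably impaired if the internal ratio is much smaller than the surface ratio. If they are similar, lost binding could be responsible, and you cannot yet credit clathrin. Evidence across cell types is thin, so check binding in yours at 4 °C.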